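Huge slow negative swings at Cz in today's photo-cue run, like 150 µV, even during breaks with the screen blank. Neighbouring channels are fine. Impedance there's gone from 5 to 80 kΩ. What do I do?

Cz has almost certainly lost contact with the scalp, most likely because the gel has dried or the cap has lifted at the crown. Pause at the next break, part the hair through the electrode opening with a blunt needle, rub the scalp gently and add a little gel, or saline if it's a sponge net. Use only enough to restore contact, since excess can bridge to the neighbours. Check that the cap lies flat and the lead isn't pulling. Aim for your original 5 kΩ, or at least under 10, and watch the trace for a minute or two, as fresh gel can drift while it settles.

If the impedance falls only while you press on the electrode, the fit is the problem, and elastic netting over the cap should hold it down. If it stays high, or the trace jumps when you gently move the lead, suspect the electrode or its wire. Reseat the connector, then swap in a spare. If you can't fix it in five to ten minutes, carry on without Cz, and note when the trouble began.

For the data already recorded, mark Cz as bad before re-referencing, ICA or artifact rejection. Otherwise it can spread into every channel through an average reference and cost you many good trials. Interpolate it with spherical splines after ICA, either for the affected blocks or for the whole run if the onset is unclear. Don't raise the high-pass cutoff to remove the swings, because that also distorts slow cue responses.

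With clean neighbours, the run should be usable. If Cz is your main measurement site, report the interpolation and check that the group result holds without this participant. Before the next session, clean that electrode and test it in saline beside a good one, replacing it if it still drifts.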